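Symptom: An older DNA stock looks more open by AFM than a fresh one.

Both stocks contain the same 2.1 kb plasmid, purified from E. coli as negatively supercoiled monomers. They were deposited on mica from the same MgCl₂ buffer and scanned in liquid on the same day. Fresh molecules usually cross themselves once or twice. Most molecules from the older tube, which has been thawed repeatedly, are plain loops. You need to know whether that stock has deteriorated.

Likely cause: The older stock has become nicked and lost its supercoiling.

Openness can point the other way in small right-handed catenanes on Mg²⁺-treated mica. There, interlinking folds a nicked ring into a positive loop, while negative supercoiling resists the fold. That requires a second ring threaded through the first. These stocks contain monomers, so the ordinary interpretation holds, and the more open population is the more relaxed one.

Action:

1. Count self-crossings per molecule across several fields from each stock, keeping a tally of any molecules you cannot trace.
2. Compare the distributions, with the fresh stock as your reference. Its one or two crossings are normal, because deposition with Mg²⁺ removes most of the crossings present in solution. A single open molecule therefore proves little.
3. Run both stocks on an agarose gel. Nicking moves DNA from the fast supercoiled band into the slower open-circular band.
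4. If the gel agrees and your work needs supercoiled DNA, replace the old stock and freeze the replacement in single-use aliquots.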